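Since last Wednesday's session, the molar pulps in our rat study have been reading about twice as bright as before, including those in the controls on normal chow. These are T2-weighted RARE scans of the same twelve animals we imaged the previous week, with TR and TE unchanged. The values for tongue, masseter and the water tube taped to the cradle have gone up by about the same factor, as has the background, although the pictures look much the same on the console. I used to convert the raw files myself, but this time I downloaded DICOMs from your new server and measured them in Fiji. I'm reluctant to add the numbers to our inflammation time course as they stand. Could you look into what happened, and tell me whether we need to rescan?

You very probably don't need to rescan. Inflammation can't brighten a water tube or the background, so this is a global change in scale, which the console's automatic windowing would hide. My best bet is that the DICOM route applies a different intensity scaling from your own converter. I can't inspect the server or your files from here, but these checks should settle it.

1. Convert one of Wednesday's raw datasets your old way and measure the same regions in both versions. If the old values return, the export route is responsible. Downloading a previous week's scan as DICOM gives you the reverse test.

2. Look at the scaling. In Fiji, use Show Info to find Rescale Slope (0028,1053) and Rescale Intercept (0028,1052). On a Bruker system, compare these with VisuCoreDataSlope and VisuCoreDataOffs in visu_pars. One route may apply the slope while the other reports stored integers. Slopes can differ between scans, so don't simply divide everything by two.

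3. If your own conversion also reads double, compare receiver gain and reconstruction settings between sessions. On Bruker, gain is RG in the acqp file. An automatic gain adjustment could raise signal and background together. Ask the facility about software updates too.

For the time course, process all sessions from the raw files through one pipeline, then divide each pulp value by the water tube value in the same image. This cancels any global multiplier, and masseter makes a useful second reference. Keep the tube in the same position, particularly with a surface coil.

If the controls' ratios and signal-to-noise match the previous week within your usual scatter, add the normalized data. I'd only rescan if the original data prove clipped, or the ratios still disagree and you find a real acquisition change, such as a different RARE factor or refocusing angle.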